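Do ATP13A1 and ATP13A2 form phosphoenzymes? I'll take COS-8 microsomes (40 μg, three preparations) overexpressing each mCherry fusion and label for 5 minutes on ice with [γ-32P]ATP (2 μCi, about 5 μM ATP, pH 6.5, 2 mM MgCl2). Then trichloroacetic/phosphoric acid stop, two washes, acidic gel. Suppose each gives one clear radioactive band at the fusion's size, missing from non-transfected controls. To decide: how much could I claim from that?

Your label starts as the terminal phosphate of ATP, so it can be transferred to protein or lipid, released as phosphate by other ATPases, or remain in unused ATP. Acid denatures the pumps and releases noncovalently bound nucleotide, and the washes and gel separate free label and lipids from the protein. A discrete band at each fusion's size therefore indicates covalent labelling. Endogenous pumps will also label, but their sizes and your non-transfected lanes should distinguish them.

The main alternative is that a microsomal kinase puts the phosphate on serine, threonine or tyrosine in the fusion. Non-transfected membranes cannot exclude this, because they lack that substrate, and phosphoesters would survive your workup. However, five minutes on ice at pH 6.5 with 5 μM ATP is unfavourable for most kinases, whereas P-type pumps autophosphorylate readily under such conditions. To explain your result, kinases would have to supply most of the signal on both fusions while producing little comparable labelling among the many other microsomal proteins. That is possible, but unlikely with one clear band.

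Label can also leave the aspartate through turnover before the stop, or through hydrolysis afterwards, and some protein may stay behind in the pellet or well. Cold acid and an acidic gel preserve acyl phosphates well, and these losses would weaken a real band without creating a false one. They do mean that intensity reflects recovered steady-state label and cannot be read as a turnover rate.

You could reasonably claim good evidence that both ATP13A1 and ATP13A2 form phosphoenzymes in these membranes, as expected for P-type ATPases. To state that the linkage is an acyl phosphate, show that hydroxylamine removes the label, and to assign the residue, use a comparably expressed mutant of the DKTGT aspartate. The bands alone would not establish transport, a substrate or the relative activities of the two pumps.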